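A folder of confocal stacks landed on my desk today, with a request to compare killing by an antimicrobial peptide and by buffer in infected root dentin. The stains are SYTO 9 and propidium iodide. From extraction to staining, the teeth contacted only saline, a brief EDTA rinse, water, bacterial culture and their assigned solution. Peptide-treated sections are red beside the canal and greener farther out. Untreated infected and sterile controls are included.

I'll calculate red/(red + green) as usual and compare peptide with buffer at matching depths and root levels. A fading red zone would concern me in dentin exposed to sodium hypochlorite, especially with EDTA, because the damaged matrix can stain without bacteria and imitate killing. These teeth never met hypochlorite in storage, preparation or treatment, so that cause is absent. After routine checks of the controls and imaging settings, I'll read the extra red as membrane-damaged bacteria and run the comparison with tooth as the experimental unit.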